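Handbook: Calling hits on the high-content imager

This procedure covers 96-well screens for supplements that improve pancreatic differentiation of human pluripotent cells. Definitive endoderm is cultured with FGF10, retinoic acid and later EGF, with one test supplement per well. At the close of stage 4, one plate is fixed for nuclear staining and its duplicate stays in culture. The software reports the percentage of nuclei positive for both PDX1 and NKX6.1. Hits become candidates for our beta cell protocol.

A hit list sorted on the default percentage may promote wells that make almost no beta-like cells. When BMP is uninhibited, nuclei can display both pancreatic markers alongside intestinal ones.

1. Add a CDX2 channel to the same wells, since overlap must be scored nucleus by nucleus. Set background using definitive endoderm.
2. Divide the number of nuclei bearing all three markers by the number bearing PDX1 and NKX6.1. Avoid well-average CDX2 intensity, which includes neighboring cells found even in productive cultures.
3. Shortlist wells rich in CDX2-negative progenitors. Award no credit for having few hormone-positive cells, because that does not establish competence.
4. Include reference wells given 50 ng/mL Noggin during all of stages 2–4. This can reduce overlap and improve yield, although it is lightly tested and may cost progenitors in some lines.
5. Induce the live duplicates identically, including untreated controls, and confirm hits only by C-peptide/NKX6.1 output. Wells given 100 nM LDN193189 just in stage 2 can look like the Noggin reference yet differentiate no better than untreated wells.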